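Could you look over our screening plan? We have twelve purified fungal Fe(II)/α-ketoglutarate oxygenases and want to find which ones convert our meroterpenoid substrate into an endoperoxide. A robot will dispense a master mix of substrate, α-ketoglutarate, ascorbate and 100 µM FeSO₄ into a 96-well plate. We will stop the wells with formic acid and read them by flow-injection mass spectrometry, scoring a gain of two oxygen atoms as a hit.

Take the FeSO₄ out of the master mix and rely on the iron that copurifies with each protein. Most of your supplement would remain unbound, kept reduced by ascorbate, and free Fe(II) can cleave an O–O bond and set off a rearrangement. The resulting isomer weighs exactly what the endoperoxide does, so you could score a hit, isolate the wrong compound and misassign the enzyme. Flow injection cannot separate the two, so you also need a column.

1. Use proteins purified without chelators.
2. Fill the primary wells with 50 mM Tris-HCl at pH 7.5, 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and about 10 µM enzyme. Hold them at 30 °C for 2.5 hours, taking earlier samples too.
3. Give each enzyme three comparison wells: one with 100 µM FeSO₄, one with 1 mM EDTA and one lacking α-ketoglutarate. Unsupplemented turnover does not mean metal independence, and tightly held iron may resist EDTA.
4. Replace the formic acid with cold methanol, since acid can also rearrange products.
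5. Compare LC-MS retention times at gains of 31.990 and 47.985 Da. Flag any peak that displaces another of equal mass in the iron well. Where possible, use the metabolite from a strain blocked at the next step as a reference.
6. Retest inactive proteins after loading them with iron and desalting, or titrate up to about one equivalent. Judge by which product forms, rather than by substrate loss.
7. Scale up hits under conditions that preserve the product. Back the NMR with hydrogenolysis over palladium on carbon, which should add 2.016 Da, although rearranged diols or mixtures can result.

Direct evidence for this artifact is limited, so challenge a little product with Fe(II) and ascorbate alone and look for the isomer. Any enzyme giving identical products with and without the supplement can be supplemented normally.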